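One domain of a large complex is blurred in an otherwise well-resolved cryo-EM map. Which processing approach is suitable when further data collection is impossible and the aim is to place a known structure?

Use focused 3D classification without alignment, followed by local refinement and rigid-body docking. The domain is probably mobile or only partly occupied, and 6 to 10 Å density is often enough to place a known structure.

1. Starting from the consensus refinement, make a generous, soft-edged mask covering the domain's whole range of positions.
2. Classify into about 4 to 8 classes with poses fixed. In RELION, start with T around 20. Subtracting the core signal can help if the classes don't separate.
3. Refine each convincing class separately. If the domain is roughly 150 kDa or larger, try local refinement with tight angular and shift priors. Smaller domains usually need some adjoining rigid density in the mask.
4. Filter to the local resolution, since global sharpening breaks up weak density.
5. Dock with a global fitmap search in ChimeraX. Check that one solution clearly beats the rest, fits both half maps and allows the linkers to connect.

For continuous motion, multibody refinement suits a large, hinged domain, while 3D variability analysis can sort a smaller one into usable subsets. 3D Flex can also help, but check its unmasked half-map FSC, since a tight mask can hide overfitted noise. If spurious high-resolution correlation appears, filter well short of it before docking and refine the full model against a conventional focused map. If only a blob remains, report the position and leave the orientation open.

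Before starting, low-pass filter the unsharpened map to 8 to 10 Å and lower the contour. That alone sometimes reveals enough to dock.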